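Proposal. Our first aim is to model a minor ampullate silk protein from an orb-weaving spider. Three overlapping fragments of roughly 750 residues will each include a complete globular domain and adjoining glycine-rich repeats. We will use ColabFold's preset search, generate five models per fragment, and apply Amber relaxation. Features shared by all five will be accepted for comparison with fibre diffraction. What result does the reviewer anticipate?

Review. Each fragment contains a long, compositionally simple stretch, and all its models descend from a single search. Such stretches can attract almost no matches, probably because the search suppresses biased similarity. With little alignment to guide it, a predictor tends to leave them extended, and does so reproducibly.

I anticipate folded globular domains trailing coil in all five models. Your acceptance rule would certify that coil, although the agreement could reflect nothing more than a shared gap in the input. You would then have no repeat fold to compare with diffraction. Some repeats really are disordered, but this design couldn't tell you whether yours are.

Add a plot of per-residue depth, because the preset MMseqs2 search can align a domain while leaving its neighbouring repeats nearly uncovered. Search each unmasked fragment again with Jackhmmer against UniRef90, small BFD and MGnify, and verify that the merged hits deepen the repeats specifically. Predict five models with eight ensemble passes, which are distinct from recycles. A consistent fold, such as a β-solenoid, may emerge, though experience is limited and AlphaFold2 can invent solenoids. Retain it even at a pLDDT near 50, report both searches, and compare its simulated diffraction with your measurements.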